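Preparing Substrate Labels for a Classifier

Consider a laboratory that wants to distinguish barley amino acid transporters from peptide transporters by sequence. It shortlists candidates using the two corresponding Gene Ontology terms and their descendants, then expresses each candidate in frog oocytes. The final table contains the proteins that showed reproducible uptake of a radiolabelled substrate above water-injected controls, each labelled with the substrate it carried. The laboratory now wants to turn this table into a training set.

The labels can be used as they stand. Ontology structure matters when class membership is inherited through is_a links, because a wrong link turns correct annotations into false labels. The 2025-03-16 release, for example, files glutamate-gated ion channels under amino acid transporters, and such branches must be removed before proteins are collected.

Here, however, the ontology only suggested candidates. Every label comes from measured uptake, so no link between terms determines it. Decide how to encode proteins that carry both substrates, keep close homologues in the same fold, and train as usual.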